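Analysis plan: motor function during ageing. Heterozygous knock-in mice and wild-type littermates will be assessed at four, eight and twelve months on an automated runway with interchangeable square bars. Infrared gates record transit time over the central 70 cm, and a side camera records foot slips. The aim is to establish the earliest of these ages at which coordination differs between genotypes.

Rationale. The gates register arrival regardless of posture. Mildly impaired mice can sometimes crawl about as fast as healthy mice walk, so transit time alone could date onset too late. Clasping the bar may also reduce opportunities to slip. Crossing style will therefore be scored before either measure is interpreted.

Acquisition. Four bar widths will be piloted in controls to cover easy through difficult. At each age, two days of training will precede three filmed runs per width, from broadest to narrowest, with the abdomen and hind legs visible. All widths will be retained, since genotypes may separate only on intermediate bars or only on the narrowest.

Classification. A blinded observer will assign every run to one category. A walk has the abdomen raised and the paws stepping on the upper surface. A crawl involves abdominal dragging or side clasping. A failure is a fall, jump or slip requiring rescue.

Primary outcome. Each animal's walking success will equal walks/(walks + crawls + failures). Animals walking at least two of three runs will count as walkers. Fisher's exact test will compare genotypes at each width and age. The threshold of 0.05/4 for widths will be divided again by three for ages.

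Secondary outcomes. Times and hindlimb slips will be tabulated for each style, because restricting analysis to walks could remove the most affected animals.

Corroboration. Weight and hanging-wire performance will be examined as alternative explanations. A horizontal ladder will assess short steps, interlimb coordination and irregularity, expressed as CV2, the mean of 2|b − a|/(a + b) for consecutive step times a and b.

Interpretation. Excess crawling with unchanged times will support a deficit concealed by strategy. An age will be reported as showing no detected impairment only if style, failures, slips and times are all similar. Findings vary among laboratories and concealment is documented in only one line, so we will compare crawl and walk times within each width.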